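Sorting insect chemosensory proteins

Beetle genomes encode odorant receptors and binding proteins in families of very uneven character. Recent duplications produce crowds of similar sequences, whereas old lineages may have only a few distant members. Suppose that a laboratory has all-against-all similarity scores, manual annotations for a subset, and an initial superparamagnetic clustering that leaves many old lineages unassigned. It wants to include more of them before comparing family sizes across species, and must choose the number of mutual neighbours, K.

Increase K in stages, freezing the families found at each stage before moving on. A single run at large K reaches sparse lineages but also adds links around dense families, probably blurring their borders. Most of the resulting extra errors can fall on proteins that were already clustered, while the new recruits are mainly placed correctly.

Prepare the graph by removing pairs with E above 0.1 and assigning distances d = −1/log10(E). Begin with K=2 and 20 spin states. Heat from near zero until no clusters survive, in increments of 0.01 with 200 iterations each, starting every increment from the preceding configuration. Join neighbours whose spin correlation exceeds 0.5. Verify that smaller increments give much the same result.

Next, gather leaf clusters from the whole temperature range. These melt without breaking into two or more subclusters of a minimum size, such as three. Record their membership permanently, and substitute for each leaf the protein with the least total distance to its fellow members. Pool these representatives with every unassigned protein and repeat at K=6, 20, 64 and finally all neighbours. A representative is always scored by its earliest placement.

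Evaluate each stage on clusters containing at least four annotated proteins, labelling each with the annotation held by at least half of those proteins. From the true positives, false positives and false negatives, calculate error as (FP+FN)/(TP+FN). Compare error and coverage with fixed-K runs, and give sensitivity both including and excluding unclustered proteins as misses. Stop when additions are too unreliable for counting family members.

Evidence about which proteins bear the errors is slender, so check it between a small-K and a large-K run. The total change equals the change among shared proteins, plus errors among those gained, minus former errors among those lost. Freezing cannot repair an early misassignment, and a single K may be adequate where families are similarly dense.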